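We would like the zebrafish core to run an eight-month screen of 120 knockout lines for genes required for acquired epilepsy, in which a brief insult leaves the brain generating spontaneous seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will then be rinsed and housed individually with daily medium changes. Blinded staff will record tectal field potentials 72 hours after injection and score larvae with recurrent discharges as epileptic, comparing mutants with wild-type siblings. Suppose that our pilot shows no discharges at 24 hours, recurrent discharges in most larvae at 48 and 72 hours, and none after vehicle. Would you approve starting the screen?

The quiet first day looks like a latent period, but that reading needs the insult to have ended, so let's follow the drug. A larva weighing roughly 0.3 mg receives 1.5 ng of kainate, or about 7 pmol. Spread through its body water, that gives around 30 micromolar, and from general pharmacology I would expect a few micromolar to excite neural networks.

How quickly does it leave? A rodent excretes most of a dose within hours, but this animal has only a newly working pronephros and immature gills. Kainate is charged and should cross skin poorly, so rinsing and changing the medium mostly remove what has already escaped. Falling a hundredfold by 72 hours requires a half-life of about 11 hours. I don't know the real value, but at 48 hours there would still be around 10 micromolar in the body during recording, with an immature barrier protecting the brain.

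Wouldn't lingering drug cause seizures at 24 hours, though? That is the best argument for your interpretation, yet entry into the brain could be slow, high early exposure could silence neurons through depolarization block, and the circuits are still maturing. Any of these could produce silence followed by discharges. Injection injury and electrode artefacts I can drop, because the vehicle larvae are quiet, but that control says nothing about retention.

So the surviving risk is that you would spend eight months finding genes for kainate clearance or sensitivity. A mutant that simply excreted it faster would look protected from epilepsy, and neither blinding nor sibling comparisons would expose that.

I would first measure kainate by LC-MS in pooled, rinsed heads shortly after injection and at 24, 48 and 72 hours. If it persists, I would produce the same late head concentration in previously untreated six-day larvae and see whether they promptly discharge. Drug that is gone, or well below an active level, would support your model.

I think continuing exposure is more likely than not, so I would withhold approval until those few weeks of work are done.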